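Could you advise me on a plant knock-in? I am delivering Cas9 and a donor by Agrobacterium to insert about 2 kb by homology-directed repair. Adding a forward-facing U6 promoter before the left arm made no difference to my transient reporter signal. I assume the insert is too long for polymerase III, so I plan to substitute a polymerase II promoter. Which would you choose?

Keep U6 for now and try it beyond the right arm, pointing back into the donor. That placement can give a severalfold gain where the left gives none. Length does not rule U6 out, since a partial transcript may suffice to open the duplex, although that explanation is unproven. The better end may vary by locus, so infiltrate both versions with the same nuclease and guides in at least three independent experiments. Divide their day-two signals by a promoterless donor's and take the winner forward. Simply dropping the promoter could leave you without stable lines.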